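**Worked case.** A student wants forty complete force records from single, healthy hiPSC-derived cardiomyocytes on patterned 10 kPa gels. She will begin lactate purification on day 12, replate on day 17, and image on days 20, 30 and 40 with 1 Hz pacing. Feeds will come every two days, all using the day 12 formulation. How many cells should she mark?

**Solution.** Any allowance for losses assumes that culture conditions will remain suitable, yet a regimen that flatters cells early can shorten their lives. In this system, restoring glucose after purification can produce stronger day 20 cells that then weaken and die sooner, leaving the usual allowance too small.

That requires a return to glucose, and her schedule contains none. The day 12 formulation is glucose-free lactate medium, which can sustain cells through day 40.

The ordinary calculation therefore applies. Divide the final number by expected retention, roughly one third, to get 120. Results with this medium vary among laboratories, so her routine cell counts should confirm the fraction. She can mark about 120 cells and feed as planned.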